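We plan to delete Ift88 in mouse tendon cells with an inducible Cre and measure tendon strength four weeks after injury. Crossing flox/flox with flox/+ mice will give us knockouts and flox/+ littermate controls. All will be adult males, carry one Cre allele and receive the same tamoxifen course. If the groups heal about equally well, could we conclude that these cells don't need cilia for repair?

Most people would ask whether tamoxifen alters healing, but both your groups get the same course. My concern is that your comparator undergoes part of the manipulation, with nothing intact beside it. When both arms are pushed the same way, a real effect can cancel. In worms, for instance, the mirror-image sugar used as a control for glucose can trigger the response itself, making glucose seem to have little action of its own.

Your controls lose one allele. If that slows healing, similar strengths could mean that both groups are impaired, and you would dismiss cilia wrongly.

In adult muscle stem cells, losing one Ift88 copy can reduce ciliation and regeneration, so heterozygous controls shrink the knockout effect. For tendon, this is only a suspicion. To settle it, intercross flox/+ mice to obtain Cre-positive +/+ littermates, give all three genotypes tamoxifen, and analyse them separately. Score the percentage of ciliated cells in at least four mice per genotype, and judge healing against an adequately powered +/+ group.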